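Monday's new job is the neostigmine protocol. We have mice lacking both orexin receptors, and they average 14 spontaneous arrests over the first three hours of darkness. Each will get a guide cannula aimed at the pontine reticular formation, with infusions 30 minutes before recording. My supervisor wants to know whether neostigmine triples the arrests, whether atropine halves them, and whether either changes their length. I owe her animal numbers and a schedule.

Everything depends on the vehicle count, which will probably be close to zero. Allowing for surgery by cutting 14 to 7 is tempting, but cannulation plus a recent infusion can take away about 95% of arrests. Stress may be why.

First, I will assume 0.7 arrests per vehicle session, with 0.28 and 1.4 as my 2% and 10% cases. Half or more of those sessions may be blank.

Second, since the evidence is narrow, I will film pilot mice before surgery, after recovery with no infusion, and after vehicle. That separates implant from infusion and gives me a measured rate to substitute.

Third, direction matters. Neostigmine can go into a crossover, with every mouse receiving each treatment in random order, four or five days apart. Atropine needs a higher vehicle rate first. I can pilot habituation, longer recovery, remote infusion or palatable food, all untested. I cannot rely on a running wheel to protect the count.

Fourth, for 80% power at a two-sided 5% level, n = 7.85 × [1/m + 1/(Rm)] / (ln R)², where m is the vehicle count per mouse summed over sessions and R is the rate ratio. With one session per treatment, tripling needs 13 mice, or 31 and 7 in my low and high cases. Halving from 0.7 needs about 70. Extra session variability will push these up, so I will run negative binomial simulations from the pilot.

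Fifth, length gets its own analysis. Durations are roughly exponential, so a mean from N arrests has a relative standard error near 1/√N. Thirteen mice would supply about nine vehicle arrests, giving an error of a third, too wide to claim that length is unchanged.

Finally, I will compare drug with vehicle within mice, score wheel running and inactivity for general effects, and show preoperative rates alongside. A tripled count would still be far below 14 and could partly reflect relief of procedural suppression.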